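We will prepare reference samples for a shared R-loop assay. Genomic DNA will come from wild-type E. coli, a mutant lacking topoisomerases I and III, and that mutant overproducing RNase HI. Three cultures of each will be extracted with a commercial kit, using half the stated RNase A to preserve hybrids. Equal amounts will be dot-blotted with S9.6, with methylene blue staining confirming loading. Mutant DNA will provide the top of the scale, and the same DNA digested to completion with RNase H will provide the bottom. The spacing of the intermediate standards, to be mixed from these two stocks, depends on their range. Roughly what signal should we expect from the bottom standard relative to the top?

The easy expectation is that RNase H removes the hybrids and leaves a nearly blank spot. That holds only if hybrids account for nearly everything S9.6 sees, so I need to consider what else comes through the extraction.

The lysate contains abundant RNA, and genomic DNA kits rely heavily on RNase A to remove it. Halving the enzyme leaves more behind, and the survivors will be enriched for duplex and highly structured RNA, which resists RNase A, especially in salt. That material can copurify with DNA and stick to the membrane. S9.6 also binds double-stranded RNA, more weakly than hybrids, but abundance can make up the difference. RNase H will leave it intact however complete the digestion.

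Do the controls exclude this? Methylene blue stains both DNA and RNA, so even loading says nothing about the source of the signal. The wild type may not reveal the mutant's background either, because losing both topoisomerases disturbs transcription and could increase overlapping sense and antisense RNA. Overproducing RNase HI changes the cells' physiology, so a lower signal there would not prove that the mutant signal is all hybrid. Hybrids could also be lost during extraction, which would lower the top while leaving the RNA background in place.

I therefore expect a substantial risk that the bottom standard stays bright, plausibly half of the top or more, and I would not space the standards assuming a value near zero. I am fairly sure of the mechanism, but the fraction is a guess that depends on RNA carryover. Before mixing, I would blot a dilution series of mutant DNA untreated, with RNase H, with RNase III and with both. If RNase III removes the resistant signal, I would treat the common stock and the assay samples with it, make the bottom standard from that stock, and set the spacing from the measured range.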